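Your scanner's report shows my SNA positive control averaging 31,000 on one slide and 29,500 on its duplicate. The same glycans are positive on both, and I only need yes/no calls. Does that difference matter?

No, that's a difference of about 5%, well within normal variation between slides. Both readings are comfortably below saturation on a standard 16-bit scanner (65,535), and the same glycans are positive, so your control has done its job.

Go ahead and make your calls, applying the same threshold rule against each slide's own background. There's no need to rescan or normalise. If a sample spot falls just above the cutoff on one slide and just below on the other, mark it as borderline.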